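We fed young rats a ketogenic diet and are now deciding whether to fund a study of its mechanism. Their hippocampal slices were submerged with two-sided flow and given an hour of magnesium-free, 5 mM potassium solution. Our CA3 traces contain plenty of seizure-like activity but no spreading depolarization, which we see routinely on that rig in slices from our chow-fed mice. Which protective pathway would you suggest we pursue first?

Hold off on choosing a pathway, because chow-fed rats would probably look the same. Under these conditions, ordinary rat slices mostly show seizure-like events and seldom any spreading depolarization (SD), even when young. Mouse slices show SD roughly four times in five. Species alone could explain your contrast.

First, add age-matched, chow-fed rats. For this submerged assay, make seizure-like events the primary outcome, expecting them in around three quarters of control slices, and note any SD as an exception. These controls also check the baseline for your strain, which matters because the evidence covers few strains.

Next, test protection where controls actually develop SD. Compare the diets in rats using a true interface chamber or focal potassium, or feed both diets to mice and keep your present rig.

Finally, report the current absence with its approximate 95% upper bound, 3/n for n slices, noting that clustering by animal raises it. Your mice show that the rig can detect SD. Fund the mechanistic work only if a diet effect appears within one species.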